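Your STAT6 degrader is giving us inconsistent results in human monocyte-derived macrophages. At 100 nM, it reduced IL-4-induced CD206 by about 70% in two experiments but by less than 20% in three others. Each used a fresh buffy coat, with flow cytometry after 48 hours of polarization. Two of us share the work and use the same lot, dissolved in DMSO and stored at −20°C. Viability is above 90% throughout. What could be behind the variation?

Donor variation is my first guess, with 100 nM removing enough STAT6 in some donors but not others. First, though, sort the five runs by operator and date, since a split by person suggests handling and a decline over time suggests the stock.

- Donors can differ in degradation rate and IL-4 response, and residual STAT6 may be enough to signal. Titrate 10, 100 and 1,000 nM, remembering that high doses can degrade less well.
- Pretreatment may differ between you. IL-4 signals within minutes while degradation takes hours, so standardize on overnight pretreatment and keep the degrader present throughout.
- High baseline CD206, particularly with GM-CSF, can mask inhibition. Include unstimulated cells, calculate inhibition of the induced rise in median fluorescence, and add CD23 or CCL17 as a second readout.
- Repeated thawing or precipitation may lower the dose. Use fresh single-use aliquots, mixed promptly into warm medium.

Next, both treat cells from the same two or three donors with old and fresh stock, measuring STAT6 at IL-4 addition and at 48 hours. Poor depletion will then track with donor, operator or stock. If STAT6 is gone but CD206 persists, rely on the second readout.

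Freeze spare monocytes from each buffy coat so that a good responder can serve as your reference in later runs.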